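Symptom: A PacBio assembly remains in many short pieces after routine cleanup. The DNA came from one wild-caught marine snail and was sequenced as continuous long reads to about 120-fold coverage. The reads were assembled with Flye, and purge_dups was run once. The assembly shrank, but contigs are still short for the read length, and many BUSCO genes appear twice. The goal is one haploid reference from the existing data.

Remedy: Filter the reads and assemble again. Divergent alleles break contigs, and deleting redundant ones (haplotigs) leaves those breaks behind. Align the reads to the whole draft, flagged haplotigs included, using LAST and last-split. Drop reads assigned to haplotigs and reassemble everything else from scratch, provided half your coverage suffices. Repeat, resetting depth cutoffs, until purge_dups flags none. Keep whichever round best combines long contigs with low BUSCO duplication and preserved completeness, even an early one. Evidence is limited and comes from Nanopore data, so compare against your once-purged assembly.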